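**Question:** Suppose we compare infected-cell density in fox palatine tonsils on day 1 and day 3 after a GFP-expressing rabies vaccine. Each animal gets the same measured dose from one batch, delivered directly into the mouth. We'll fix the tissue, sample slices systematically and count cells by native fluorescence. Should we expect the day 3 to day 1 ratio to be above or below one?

**Best answer:** Variable bait uptake would be the usual headache, but direct dosing removes it.

A ratio like yours assumes that you detect the same share of cases at both times. A constant miss rate cancels out, whereas a tag that becomes invisible with age shrinks only the numerator.

GFP behaves that way in this tissue. On day 1 it marks the same cells as nucleoprotein (N), but from day 2 some cells loaded with N have no detectable green, probably because their inclusions outlive the reporter. I can't predict which side of one you'll land on, only that the ratio will be too small. Even steady infection could look like retreat.

Base the ratio on N immunostaining instead. Use a red secondary, set the cutoff with unvaccinated and secondary-only tissue, and both search and count in that channel. Include every nucleated cell with cytoplasmic N, green or otherwise, and report separately what proportion has GFP on each day.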